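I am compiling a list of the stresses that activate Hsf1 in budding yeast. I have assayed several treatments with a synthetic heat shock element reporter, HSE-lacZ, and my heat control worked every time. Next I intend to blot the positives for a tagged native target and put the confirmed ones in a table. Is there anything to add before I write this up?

That table could label real activators as inactive. Glucose starvation can slip past HSE-lacZ although Hsp26-GFP and Btn2-GFP detect it, while peroxide can pass lacZ and then fail those blots. Heat induces all three, hiding the problem.

Make both tagged strains and retest every treatment, including the negatives, with all three reporters across doses and times. Judge each stress by whichever reporters repeatedly exceed their matched mocks, and list it as a candidate even if only one does. This pattern may not hold in every lab, so use the retest to check it.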